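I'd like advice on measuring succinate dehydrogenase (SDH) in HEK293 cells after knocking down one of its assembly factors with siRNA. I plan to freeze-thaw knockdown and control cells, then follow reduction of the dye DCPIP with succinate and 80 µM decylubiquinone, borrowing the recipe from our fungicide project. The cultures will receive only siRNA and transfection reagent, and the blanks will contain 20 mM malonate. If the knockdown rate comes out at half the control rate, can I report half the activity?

Yes, your assay suits that question. Added decylubiquinone becomes a concern when you measure an inhibitor's potency: in freeze-thawed HEK293 cells, it changes how strongly the fungicide bixafen inhibits the reaction. Your treatment lowers production of an assembly factor, so the sample cuvettes contain no test inhibitor whose effect the quinone could alter. Here it simply supplies the electron acceptor that SDH needs. The excess malonate only defines the background.

Give all the pellets the same freezing and thawing, and measure their protein content. Use the same succinate preincubation, temperature and decylubiquinone concentration for every sample. Follow the fall in DCPIP absorbance at 600 nm and take the initial linear slope, working in the usual range where rate is proportional to protein.

Subtract each sample's malonate slope and divide by the amount of protein in the cuvette. Express the knockdown value as a percentage of the control, with independent transfections as your replicates. Keep the 80 µM decylubiquinone, and if the corrected rate is halved, report half the SDH activity.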